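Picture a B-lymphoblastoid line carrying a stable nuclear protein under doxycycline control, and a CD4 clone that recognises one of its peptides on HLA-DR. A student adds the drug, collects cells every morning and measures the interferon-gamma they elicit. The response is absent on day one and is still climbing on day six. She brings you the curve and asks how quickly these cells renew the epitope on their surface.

Her curve includes days spent accumulating protein, which class II draws on slowly. To time renewal, take cells that already present the epitope and strip them. Class II may resist a brief acid wash, but 20 minutes on ice in 0.131 M citric acid and 0.066 M Na2HPO4, pH 3.1, can abolish recognition of both classes while the cells survive. Neutralise, wash, reculture and fix samples at intervals. Compare each with unstripped cells, subtracting antigen-negative background from both. Few epitopes have been tested, so confirm survival and a near-zero start.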